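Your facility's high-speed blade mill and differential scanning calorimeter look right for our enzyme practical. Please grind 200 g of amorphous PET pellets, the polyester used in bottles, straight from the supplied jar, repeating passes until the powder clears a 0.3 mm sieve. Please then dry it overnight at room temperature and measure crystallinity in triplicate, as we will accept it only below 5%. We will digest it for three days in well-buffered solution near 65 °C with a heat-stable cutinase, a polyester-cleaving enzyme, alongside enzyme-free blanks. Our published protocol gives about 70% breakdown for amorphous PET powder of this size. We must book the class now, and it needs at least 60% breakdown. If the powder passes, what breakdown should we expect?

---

The 70% figure should transfer if this powder behaves like the protocol's powder throughout digestion, so what does the mill do besides making particles smaller? Pellets straight from the jar are unchilled and tough. Repeated blade impacts will stretch and smear them, while friction may warm their surfaces past the glass transition, around 75 °C. Outright crystallization would show up in the calorimeter, so the acceptance test covers that. But deformation can also leave aligned chains and tiny nuclei that contribute almost nothing to measured crystallinity.

Would those matter later? Water lowers the glass transition to roughly 60 to 65 °C, so the warm buffer lets chains move. That helps the cutinase, but it also lets crystals grow, and the enzyme attacks crystalline PET very poorly. Digestion is therefore a race against crystallization. Relaxed PET orders slowly at this temperature, whereas aligned, nucleated material has a head start. Powder could pass at under 5% and still become resistant early in the three days. Losing just one seventh of the expected conversion would use up the whole margin, and blanks checked only for breakdown would not explain why.

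Could drying cause similar damage? Room temperature is far below the glass transition, so one night should change little. What about the acid released by digestion? It could slow the enzyme, but the solution is well buffered and follows an established protocol, so I dismiss that too.

My forecast is breakdown below 70%, with a substantial risk of missing 60% even if the powder passes. I am fairly confident of the direction, but cannot calculate the size of the shortfall, and I would not book on this specification. Have the pellets ground with liquid nitrogen cooling, so that they fracture with less stretching and heating. Then run one three-day trial digestion of that batch, and commit the class once it clears 60%.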